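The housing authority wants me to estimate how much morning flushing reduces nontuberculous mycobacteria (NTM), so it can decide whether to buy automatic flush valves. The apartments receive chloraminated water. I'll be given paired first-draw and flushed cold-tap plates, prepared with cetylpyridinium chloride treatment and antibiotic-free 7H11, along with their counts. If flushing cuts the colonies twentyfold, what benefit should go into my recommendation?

The natural move is to divide one count by the other and claim a twentyfold benefit. That assumes NTM make up equal shares of both plates. In one chloraminated municipal system, this culture method gives mostly NTM in low-count buildings, yet MALDI-TOF mass spectrometry confirms below a tenth of first-draw isolates from the top-count taps. The shortfall there is weaker after flushing. Should our apartments match that, I'd oversell the valves.

So I'll acid-fast stain about 20 random colonies from each stage against a known NTM control. If nearly all are positive and a few identify as NTM, the counts stand.

Otherwise I need a random 10% or more from every sample, identified by bead-extraction MALDI-TOF with a mycobacterial library and Bruker Biotyper scores of 1.6 upward. I'll stain unmatched isolates and sequence hsp65 or rpoB from acid-fast ones. Each count gets multiplied by its own ratio of NTM isolates to isolates analyzed, since a pooled fraction would simply cancel.

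Low adjusted values won't prove residents' water holds few NTM. I'll list both counts, note unidentified picks and regrowth failures, and base the benefit on the reduction in confirmed NTM.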